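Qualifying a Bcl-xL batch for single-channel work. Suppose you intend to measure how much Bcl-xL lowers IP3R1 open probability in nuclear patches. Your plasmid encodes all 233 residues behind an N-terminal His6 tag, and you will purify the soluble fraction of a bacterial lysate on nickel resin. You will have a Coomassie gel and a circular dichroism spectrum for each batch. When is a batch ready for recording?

It is ready once you have confirmed its tail and its activity on membranes. Soluble bacterial Bcl-xL is sometimes clipped, reportedly after residue 218. The product still binds nickel and looks normal on an ordinary gel. This matters because Bcl-xL without its anchor remains helical and stable but does not detectably inhibit IP3R1 at 1 µM, a dose at which intact protein does. Purified Bcl-2 tolerates anchor removal, which is no assurance here.

1. Check the batch by intact mass or isoelectric focusing.
2. If it is clipped, first try inclusion bodies or the nanodisc-inserted fraction from cell-free synthesis. Both supply full-length protein, though you will have to establish its channel activity.
3. Titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Expect about 20 nM to halve the release seen without Bcl-xL.
4. Record with 1 µM protein beside vehicle, using 1 µM IP3, 200 nM Ca²⁺ and 5 mM ATP. Inhibition disappears at 10 µM IP3.

Try higher doses before labeling shortened material inactive, and take your measurement from verified full-length batches.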